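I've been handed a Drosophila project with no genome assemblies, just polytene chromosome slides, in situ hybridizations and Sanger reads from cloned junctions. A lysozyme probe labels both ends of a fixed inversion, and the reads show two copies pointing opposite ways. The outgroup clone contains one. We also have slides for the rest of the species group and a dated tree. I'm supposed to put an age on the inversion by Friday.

My reads can only date the duplication. Staggered breaks might have made it during inversion, but a break between older tandem copies would look the same, and that happens too often to wave away. The outgroup could simply have split before the duplication. So I'll score the slides first and place the inversion between the carriers' ancestor and their separation from the closest noncarriers. Corrected neutral divergence divided by twice the per-lineage rate gives me a rough ceiling, assuming no later gene conversion. I'll call it the age only if it fits that window and the junctions share spacer DNA or gene fragments.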